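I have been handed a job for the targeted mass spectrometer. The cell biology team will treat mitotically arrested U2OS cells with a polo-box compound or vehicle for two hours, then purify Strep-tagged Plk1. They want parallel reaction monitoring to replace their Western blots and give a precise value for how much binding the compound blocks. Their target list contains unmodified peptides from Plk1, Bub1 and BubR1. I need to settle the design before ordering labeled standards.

Both partners on that list are primed by Cdk1. Since Plk1 feeds back on Cdk1, which is the likely explanation, treatment could cost them around half their recovery without competition, even under nocodazole and okadaic acid. My instrument would measure that misleading loss very precisely.

I need self-primed PBIP1/CENP-U, specifically its phosphorylated form. I will calculate R as background-corrected phospho-PBIP1 over purified Plk1, then F as treated R over vehicle R, and report 1 − F as apparent inhibition. If I cannot quantify the docking-site phosphopeptide, I will blot the shifted band.

I also need cells with a drug-contact mutant that demonstrably binds phosphopeptide and resists the compound in vitro. Its F should sit near 1, and a shortfall would expose indirect or off-target loss.

That mutant could keep priming PBIP1 by itself, so I must measure phosphorylated and underphosphorylated forms in both lines' inputs. Falling phosphorylation means asking for milder or briefer treatment.

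The evidence is slim and other groups' findings vary. I will keep Bub1 and BubR1 in the panel and see whether the mutant loses them here.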